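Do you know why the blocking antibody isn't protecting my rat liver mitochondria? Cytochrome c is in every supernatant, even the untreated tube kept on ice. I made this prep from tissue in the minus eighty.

The frozen tissue is almost certainly the problem. Freezing ruptures mitochondrial outer membranes, so cytochrome c escapes without using the pathway your antibody blocks. This prep can't tell you whether the antibody works.

Start again with fresh liver, kept ice cold in 250 mM sucrose, 10 mM HEPES and 1 mM EGTA at pH 7.4, with 0.1% fatty acid free BSA. Homogenize with a few gentle Teflon pestle strokes, clear at 600 g for 10 minutes, then pellet at 7,000 g for 10 minutes. Wash once and use within about four hours.

Before spending more antibody, blot untreated pellets and supernatants after holding samples on ice and at assay temperature. Nearly all the cytochrome c should stay in the pellet. If fresh mitochondria leak on ice, homogenize more gently, check the buffer's osmolarity and respin the supernatant to exclude carryover. Leakage only when warm suggests calcium-induced swelling, so keep EGTA present. Use about 125 mM KCl in place of sucrose for the assay, because cytochrome c clings to membranes in low salt.

If fresh liver isn't available, use freshly harvested cultured cells that express your target, and save the frozen tissue for blots.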